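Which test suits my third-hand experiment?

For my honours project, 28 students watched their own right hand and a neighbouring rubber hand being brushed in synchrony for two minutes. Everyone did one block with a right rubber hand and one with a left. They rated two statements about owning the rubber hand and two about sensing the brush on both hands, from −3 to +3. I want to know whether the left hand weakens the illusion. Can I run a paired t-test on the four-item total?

Run it on the two ownership items only. Average them within each block, subtract left from right for each student, and test those differences against zero.

When people can see their real hand, a left rubber hand may produce about as much double touch as a right one while feeling less like their own. Adding the touch items can thus bury a real ownership effect. Report them separately, and do not read high touch ratings as ownership. Their insensitivity to side is not firmly established, so give a confidence interval for their difference too.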